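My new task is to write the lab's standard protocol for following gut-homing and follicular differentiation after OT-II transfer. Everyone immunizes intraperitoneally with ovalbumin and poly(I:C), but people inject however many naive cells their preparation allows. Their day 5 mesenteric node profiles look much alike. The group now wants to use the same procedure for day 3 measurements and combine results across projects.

Can agreement on day 5 justify pooling on day 3? It cannot, because day 5 is when the influence of precursor number has worn off. Two days earlier, recipients of 50,000–200,000 cells have proportionally more α4β7+ donors than recipients of 5,000. I would have guessed fewer, given competition for antigen presentation, so the protocol should state the direction explicitly.

To fix one input, I need matched immunizations at 5,000, 50,000 and 200,000 cells, with node harvests at both times. I will take each higher dose's marker percentage, subtract the lowest dose's, and attach a confidence interval. That estimates the bias. A fall over time at one dose does not.

Our standard will be the fewest cells that give adequate events. Anyone needing more for early blood work must add a low-dose node control and label the phenotype dose-dependent.

I should not promise more follicular cells or quicker exit, since CXCR5+ frequency and relative egress show no detectable dose effect. Later germinal centers remain an open question, and other receptors or regimens will need their own titration.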